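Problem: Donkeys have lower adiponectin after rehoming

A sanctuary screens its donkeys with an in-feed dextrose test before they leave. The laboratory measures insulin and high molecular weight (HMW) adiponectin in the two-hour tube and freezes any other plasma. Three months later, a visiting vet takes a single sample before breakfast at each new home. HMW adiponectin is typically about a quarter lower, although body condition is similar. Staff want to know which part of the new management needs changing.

Likely cause: The departure samples followed a glucose meal, whereas the home samples were taken at rest. In horses and ponies, that meal raises HMW adiponectin by around a fifth to a half in two hours. Starting from such a value and ending with a resting one produces an apparent fall of about a sixth to a third. The response should not be assumed identical in donkeys, but it needs excluding before anyone changes their care.

What to do:

1. Confirm from the records when each donkey was bled and what it had last eaten.
2. Search the freezer for plasma taken before the dextrose. Assay it and compare it with the home sample. This is the comparison that answers the question.
3. Check the response in your donkeys. Subtract each pre-meal concentration from the same day's two-hour concentration, apply a Wilcoxon signed-rank test to the differences, and compare their size with the apparent decline.
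4. If no pre-meal plasma survives, record that rehoming and sampling effects cannot be separated. Use resting samples as the starting point for further monitoring.
5. For future departures, withhold hay and concentrates for at least three hours. Collect blood for HMW adiponectin, insulin and glucose just before the test meal, then bleed again at two hours for insulin and glucose.
6. Reproduce those pre-meal conditions at home visits, sampling before any grain or lush grazing.

What will not help: Scaling all departure values down by one percentage is unreliable, because some horses and ponies show no rise and the response varies with sex and size. Adjusting for insulin is unlikely to work either, since it does not appear to predict the rise. Steady total adiponectin offers no reassurance, as the HMW fraction can climb while the total barely moves.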